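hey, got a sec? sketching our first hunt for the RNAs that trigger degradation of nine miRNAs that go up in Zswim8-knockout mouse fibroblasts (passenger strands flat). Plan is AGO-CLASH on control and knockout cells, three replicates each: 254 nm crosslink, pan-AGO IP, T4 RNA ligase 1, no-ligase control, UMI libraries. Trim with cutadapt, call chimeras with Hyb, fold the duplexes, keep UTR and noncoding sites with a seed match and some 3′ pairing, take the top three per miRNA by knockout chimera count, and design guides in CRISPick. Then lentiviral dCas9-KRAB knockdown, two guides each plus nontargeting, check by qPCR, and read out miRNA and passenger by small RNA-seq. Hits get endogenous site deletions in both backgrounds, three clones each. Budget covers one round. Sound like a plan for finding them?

A real trigger has to survive capture, filtering and ranking before your knockdowns can test it. Capture looks reasonable, because losing ZSWIM8 should preserve the complexes that would otherwise be destroyed. Flat passenger strands argue against increased transcription or processing, and the no-ligase control helps expose artifactual chimeras. Trigger-bound miRNAs can be tailed or trimmed, but local alignment should still recognize most of them. Excluding coding sites could lose a trigger, though that is a defensible trade on your budget.

The step that worries me is taking the top three by knockout chimera count. That count reflects transcript abundance and ligation efficiency as well as binding. Each of your miRNAs is also more abundant in the knockout, so its ordinary targets will gain chimeras too. A trigger can be fairly scarce because it is reused through successive rounds of degradation, and a seed plus some 3′ pairing will admit many ordinary sites. You could capture the right RNA, leave it in tenth place, and spend the budget on 27 bystanders, although labs have had mixed results on whether counts are a poor guide to triggers.

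Your control libraries offer a way to separate them. An ordinary site should keep roughly the same share of its miRNA's chimeras in both genotypes, whereas a trigger's share should tend to rise when its complexes stop being destroyed. Extensive pairing to the miRNA's 3′ end, with a central mismatch or bulge, provides separate evidence.

Downstream, dCas9-KRAB could silence neighboring genes or change miRNA production, but the passenger readout and site deletions in both backgrounds address those risks. Your qPCR will flag weak knockdowns. None of these checks can recover a candidate already discarded.

I would change only the ranking before ordering guides. Prioritize sites by knockout-over-control enrichment, normalized to each miRNA's total chimeras, together with strong 3′ pairing. Use raw counts just as a minimum evidence threshold, with a pseudocount so sites absent from controls remain eligible. I am fairly confident this lowers your risk of missing triggers, though it may not find all nine.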